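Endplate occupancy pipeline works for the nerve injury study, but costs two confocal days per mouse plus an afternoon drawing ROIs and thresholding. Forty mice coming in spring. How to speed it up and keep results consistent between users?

I would cut the imaging first, then replace the hand drawing with one locked Fiji macro. Eighty confocal days is the main cost, and occupancy needs much less resolution than fine morphology does.

Try a 20x objective of about 0.8 NA, with pixels around 0.3 to 0.5 µm and z steps of 1 to 1.5 µm, capturing several endplates per field. Use bidirectional scanning with little averaging. Find the endplate band on a quick bungarotoxin overview, mark positions systematically without viewing the nerve channel, and let the stage run unattended. About 50 to 100 endplates per muscle is usually enough, since variation between mice dominates, and you can check by subsampling your existing data. Two or three hours per mouse is a reasonable target. A spinning disk is faster still if you have access to one.

Have the macro subtract background, segment the bungarotoxin channel, filter by size and measure the fraction of each endplate covered by nerve signal. Project only the slices containing that endplate, so that passing axons don't count. Otsu is a sensible start for bungarotoxin, but set the nerve threshold relative to background, because automatic thresholds turn noise into signal at denervated endplates. Save an overlay for each one, and let users only accept or reject it under written rules, blind to group. If segmentation struggles, train ilastik on your existing images. NMJ-morph's automated version, aNMJ-morph, is useful if you also need detailed morphology.

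Before spring, run the old and new methods on five or six existing samples spanning intact, denervated and reinnervating muscle. Agreement within about five percentage points per mouse, with no bias between conditions, is a sensible goal. Have every user score the same reference set, and spread experimental groups across staining batches and users, with an uninjured control in each batch.

If automation isn't ready in time, blind scoring as full, partial or vacant on a widefield microscope takes about an hour per muscle. You can then keep confocal occupancy for a subset.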